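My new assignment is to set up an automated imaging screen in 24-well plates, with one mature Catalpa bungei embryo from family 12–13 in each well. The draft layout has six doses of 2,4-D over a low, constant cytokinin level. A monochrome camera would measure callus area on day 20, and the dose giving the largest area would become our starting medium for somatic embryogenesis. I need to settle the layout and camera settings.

This screen would pick a winner even if every well were headed for death. Mature embryos of this family answer 2,4-D and little cytokinin with brown callus that fails on prolonged subculture, and area alone would reward it.

The layout needs changing first. I will fill the wells with MS containing 0.2 mg/L naphthaleneacetic acid (NAA) and either 1.5 or 2.0 mg/L benzyladenine (BA). Just over half the explants should make green callus, with more browning at the higher dose.

I also need a color camera, so that I can count green, yellow and brown responses separately. The best lighting is uncertain, but greening normally requires light, so I will program 16-hour days at about 40 µmol/m²/s.

Images cannot be my final endpoint. Green, compact callus must pass through DKW (2.0 mg/L BA, 1.0 zeatin, 0.1 NAA), and the resulting yellow-green tissue must return to MS (1.5 mg/L BA, 0.2 zeatin, 0.1 NAA) to become embryogenic. I will drop the area ranking and make 1.5 mg/L BA our default.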